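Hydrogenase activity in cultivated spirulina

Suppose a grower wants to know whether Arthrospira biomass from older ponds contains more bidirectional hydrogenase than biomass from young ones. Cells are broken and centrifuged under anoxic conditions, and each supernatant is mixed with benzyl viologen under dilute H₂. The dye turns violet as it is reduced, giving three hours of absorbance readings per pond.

Excluding air may not keep such extracts active. Before assaying, pass each supernatant through a desalting column equilibrated with anoxic buffer, then add fresh reduced glutathione to 2.5 mM. Untreated material can show only half the attainable rate and stall within about half an hour, whereas treated material can work for hours. Desalting probably removes small inhibitors or residual oxygen, and the thiol probably aids reactivation. Neither explanation is proven, and the benefit may differ between species, so first compare untreated, desalted, and desalted-plus-glutathione portions from one pond.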